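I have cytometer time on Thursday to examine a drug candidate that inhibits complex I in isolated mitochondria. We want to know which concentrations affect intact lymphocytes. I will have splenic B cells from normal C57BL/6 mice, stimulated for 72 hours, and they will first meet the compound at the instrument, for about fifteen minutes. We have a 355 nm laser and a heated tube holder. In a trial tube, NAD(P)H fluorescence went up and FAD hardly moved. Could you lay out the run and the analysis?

Read every tube before and after dosing, and take rising NAD(P)H with a falling FAD/(NAD(P)H+FAD) ratio as the sign of inhibition. That familiar rule can fail when cells have carried a defect throughout activation. B cells with faulty mitochondrial DNA replication, for instance, may never gain the usual NAD(P)H and so show a high ratio despite poor respiration. Findings on this differ among laboratories, and you would need to verify the direction in any long-term model. Your cells will have activated normally before their fifteen-minute exposure, so a standard acute dose response is appropriate.

1. Divide each mouse's culture into aliquots and equilibrate them for 45–60 minutes in the same assay medium containing 10 mM glucose. Keep the temperature steady throughout acquisition.

2. Excite at 355 nm, and collect NAD(P)H through a 450/50 filter and FAD through a 560/40 filter. Gate on live single cells, and make sure that neither your stains nor the compound contributes light to those channels.

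3. Acquire a baseline, add vehicle or one concentration of the candidate, and reread at fixed intervals. Check that the signal has leveled off by your final reading.

4. Give a separate tube rotenone and antimycin A at 1 µM each. This shows what a full respiratory block looks like in these cells.

5. Work out the ratio from median intensities. Subtract the baseline from the final value, and then subtract the corresponding change in the vehicle tube.

6. Graph the corrected change against concentration, treating each mouse as a replicate. Show the two individual signals as well.

Concentrations that reproducibly raise NAD(P)H and lower the ratio are the ones acting in intact cells. Confirm a low and a high dose by oxygen consumption before quoting a percentage of inhibition. Your trial tube already points in the expected direction.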